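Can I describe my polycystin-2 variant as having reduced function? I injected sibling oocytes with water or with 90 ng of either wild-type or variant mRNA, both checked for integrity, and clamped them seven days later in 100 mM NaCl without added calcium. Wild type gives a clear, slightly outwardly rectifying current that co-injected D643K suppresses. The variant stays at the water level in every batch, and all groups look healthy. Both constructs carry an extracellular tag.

You can, because the straightforward reading holds here.

A flat polycystin-2 trace is misleading when it is recorded within about five days of injection. At that stage even normal channels at your dose can be undetectable, so silence says nothing about a mutation. You recorded on day 7, and your wild-type siblings show that the incubation was sufficient. Their suppression by D643K also argues against mere leak. You have no reason to change the schedule or rebuild the variant on an F604P background.

Go ahead with the usual analysis. Take the end-of-step current at each voltage, subtract the mean of that batch's water controls, and plot both constructs with confidence intervals. Compare them at a voltage chosen in advance, accounting for oocyte batch. Next, stain the tag in unpermeabilized cells. Weak staining would point toward a problem with production or delivery, whereas normal staining would point toward gating or conduction.

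Word the conclusion as a loss of detectable plasma membrane current in oocytes, since this assay does not show what happens in native cilia.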